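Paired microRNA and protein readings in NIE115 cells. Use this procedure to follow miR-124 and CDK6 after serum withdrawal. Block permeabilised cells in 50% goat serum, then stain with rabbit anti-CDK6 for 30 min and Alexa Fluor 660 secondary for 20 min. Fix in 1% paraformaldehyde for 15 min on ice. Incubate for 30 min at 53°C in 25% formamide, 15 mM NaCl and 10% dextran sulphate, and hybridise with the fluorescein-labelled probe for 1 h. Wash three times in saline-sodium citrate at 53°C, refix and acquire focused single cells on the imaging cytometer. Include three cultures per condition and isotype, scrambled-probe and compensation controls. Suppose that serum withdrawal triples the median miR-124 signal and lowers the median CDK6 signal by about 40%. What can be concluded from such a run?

Let's start with what the camera sees: green light from retained probe plus autofluorescence, and far-red light from retained secondary antibody. If miR-124 had not changed, we would expect any extra green from stressed or stickier cells to appear in the scrambled-probe samples too. That background would have to supply most of the increase to explain a tripling, and controls for each condition would make this obvious.

Next, could hot formamide erase the CDK6 stain? We crosslink the antibodies before heating, and the Alexa dye fluoresces whether or not its antibody stays folded. An hour and a half at 53°C, plus washes, may cost some signal, but both conditions get the same treatment. To create the drop, starved cells would have to retain 40% less of their stain than fed cells, which is unlikely. Wholesale stripping would leave both near the isotype control.

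We should also consider cell size, since smaller cells can contain less CDK6 at the same concentration. Shrinkage could contribute, but explaining the whole drop would take about 40% less volume, or roughly 30% less projected area. We can see that directly in the images and compare cells of matched size.

With those controls behaving, we can conclude that serum withdrawal raises the miR-124 hybridisation signal and lowers CDK6 per cell, with the fold changes being approximate measures of abundance. This is consistent with miR-124 repressing CDK6, but does not demonstrate it, because losing growth factors can lower CDK6 independently. To test causation, we would repeat the withdrawal with a miR-124 inhibitor.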